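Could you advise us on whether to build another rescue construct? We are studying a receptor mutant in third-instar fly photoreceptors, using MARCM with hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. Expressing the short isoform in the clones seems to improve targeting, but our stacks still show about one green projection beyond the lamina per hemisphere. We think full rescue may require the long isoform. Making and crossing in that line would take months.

Rescore before building anything. Your leftover projection may be Bolwig's nerve, which is expected to glow despite Tub-Gal80. Even animals without clones should have this one bundle running down each optic stalk into the brain.

Evidence for that is limited, so first look at unshocked larvae with all the transgenes. Then exclude the bundle that crosses the disc without cell bodies there and reaches the larval optic neuropil. Count only axons arising from green disc cells. Consider the long isoform if rescued clones still overshoot more than identically scored wild-type clones.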